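Why would a protein bind its partner in a crude extract, but fail once purified? Extracts may contain free subunits, whereas concentrated protein pairs up, probably enclosing the binding surface. Separating the pairs with brief acid treatment can restore binding. In general, an assay registers only the surfaces left open to it.

**Exercise**

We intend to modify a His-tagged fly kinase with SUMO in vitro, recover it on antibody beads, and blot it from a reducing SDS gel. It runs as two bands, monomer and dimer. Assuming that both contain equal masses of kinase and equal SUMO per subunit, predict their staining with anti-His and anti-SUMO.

**Solution**

Free and paired subunits are being compared, and pairing can take a site out of view. Anti-SUMO is in the position of the partner that binds only free subunits. Expect His in both bands, but possibly little or no SUMO in the dimer, misleadingly suggesting that only monomers are modified.

Dimers that resist SDS can shield SUMO even on a membrane where their tag is detected. Because modified monomers are already plentiful, first isolate the dimer. Then incubate it at length in reducing 2× SDS loading buffer, testing 5–60 minutes at 95°C. Confirm that monomer accumulates, and probe for SUMO roughly 15–20 kDa above the unmodified subunit.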